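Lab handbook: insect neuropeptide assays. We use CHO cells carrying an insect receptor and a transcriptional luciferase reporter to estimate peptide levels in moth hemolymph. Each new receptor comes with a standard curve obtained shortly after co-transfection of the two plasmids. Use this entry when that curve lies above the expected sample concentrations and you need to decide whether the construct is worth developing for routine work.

1. Keep the construct for now. Transient curves are useful for checking specificity, but can make a sensor look over a hundred times less sensitive than it could be.
2. Do not count on DNA titration. It alters mean expression while leaving unequal plasmid uptake, the likely source of distortion.
3. Integrate at least the receptor with a selectable Sleeping Beauty transposon. This is the change most likely to matter. Select for about ten days, confirming that untransfected CHO cells die.
4. Assay the pool, transfecting reporter if necessary, because improvement can appear without cloning. Use vehicle and 1 pM to 10 µM peptide in triplicate for 24 hours, and fit a Hill curve for EC50.
5. Include matched transient and receptor-free wells. The effect may not carry over to insect receptors in CHO cells, so it needs checking.
6. Require graded signals above the vehicle mean plus three standard deviations at sample concentrations, including in hemolymph. A low EC50 alone does not establish detection.
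7. Screen clones if results are borderline. Amplify only if stable cells fail, since earlier work on an amplifier may be wasted.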